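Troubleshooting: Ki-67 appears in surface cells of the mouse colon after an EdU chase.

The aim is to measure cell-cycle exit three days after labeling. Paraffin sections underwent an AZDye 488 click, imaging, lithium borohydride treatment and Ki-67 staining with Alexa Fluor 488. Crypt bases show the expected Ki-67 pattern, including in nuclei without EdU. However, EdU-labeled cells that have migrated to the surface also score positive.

Suspect leftover EdU fluorescence. The treatment that erases green antibody conjugates does not erase the AZDye 488 click product, and bleaching twice will not solve this. Correct staining in unlabeled crypt cells confirms that the antibody binds, but it cannot vouch for any double-positive nucleus.

To confirm the cause, repeat the sequence on a serial section without anti-Ki-67, keeping exposure and threshold unchanged. Any EdU-labeled nuclei that still score positive are false positives. The exact amount of surviving signal has not been established, so there is no standard correction to subtract.

To obtain a usable answer, take another section and detect Ki-67 in far-red, treating green as permanently occupied after the click. Alternatively, record green Ki-67 first, inactivate it with lithium borohydride at 1 mg/mL for 15 minutes, check that the nuclei are dark, and click afterward. EdU remains detectable in tissue treated this way.

Draw no conclusion about exit from the original images. Recount EdU-positive, Ki-67-negative nuclei on the new ones.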